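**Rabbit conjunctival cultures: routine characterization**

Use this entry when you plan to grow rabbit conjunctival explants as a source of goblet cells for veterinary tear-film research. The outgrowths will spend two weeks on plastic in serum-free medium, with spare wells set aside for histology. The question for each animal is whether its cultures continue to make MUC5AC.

1. Start with a blot. Human outgrowths on plastic in keratinocyte serum-free medium still stain after losing nearly all full-size MUC5AC, although this is unproven in rabbits.
2. Save each animal's fresh dispase-isolated cells to define its starting level.
3. Run reduced fresh, day-7 and day-14 lysates (12 µg each) on 3–8% Tris-acetate gels, which resolve large proteins. Probe with a rabbit-reactive MUC5AC antibody.
4. Compare fresh and day-14 mRNA and stained fractions, because a much steeper mRNA fall exposes misleading staining.
5. Report the full-size smear (about 500 kDa in humans) per microgram, relative to fresh cells.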